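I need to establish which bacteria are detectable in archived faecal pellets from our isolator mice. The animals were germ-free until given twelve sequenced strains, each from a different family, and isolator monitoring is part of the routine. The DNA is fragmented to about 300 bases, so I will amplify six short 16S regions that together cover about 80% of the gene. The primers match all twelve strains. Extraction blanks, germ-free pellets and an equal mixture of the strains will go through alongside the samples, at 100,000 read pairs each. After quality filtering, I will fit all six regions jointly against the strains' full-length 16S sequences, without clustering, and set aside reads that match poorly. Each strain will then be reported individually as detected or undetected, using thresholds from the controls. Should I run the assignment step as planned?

Twelve strains from twelve different families should be easy to separate by 16S sequence. One short region might be ambiguous for a particular pair, but six fitted jointly give ample distinguishing positions, and I have the true sequence of every strain. Clustering would add nothing. Short amplicons suit the fragmented DNA, and the primers match all twelve. Differences in copy number, lysis and amplification will distort proportions, but I am only reporting detection, and the equal mixture will show whether any strain is badly disadvantaged.

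A pellet also contains whatever passed through the mouse. Sterilised food and bedding can retain DNA from dead bacteria, and short amplicons will recover it readily. If some resembled one of my strains, it could produce a false detection that extraction blanks would miss. The germ-free pellets cover that route, as far as their diet matches, while the blanks cover reagents. Both also give me a measure of reads leaking between samples, so my thresholds rest on the relevant backgrounds.

What about an organism that I never put in? A fit against twelve references cannot name a thirteenth. That would be a serious flaw in conventional mice, but these began germ-free, received a known community and lived in monitored isolators. I have no particular reason to suspect an intruder. Setting aside poor matches also prevents a distant contaminant from being forced onto the nearest strain. A very close relative could pass as a member, but that requires both an unnoticed breach and an unlucky identity. Assigning everything against a general database would introduce ambiguous names for organisms whose sequences I already know.

At 100,000 read pairs, a very rare strain could still be missed, so undetected will mean below the threshold in that pellet. That is the claim I intend to make.

I am confident enough to run the assignment as planned. I will record the fraction of reads set aside in each sample, and identify them only if it clearly exceeds that in the equal mixture.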